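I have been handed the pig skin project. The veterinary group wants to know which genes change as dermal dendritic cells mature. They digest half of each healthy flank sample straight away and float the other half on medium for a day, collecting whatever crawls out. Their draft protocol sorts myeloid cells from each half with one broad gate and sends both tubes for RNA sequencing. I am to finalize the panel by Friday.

Cells that leave an explant are a selection of those that lived in it. In healthy human dermis, the non-autofluorescent CD14+ emigrants are essentially the CD1c+ dendritic subset, while CD1c− macrophages stay put. There, a fair comparison means sorting CD14+CD1c+ cells from both preparations.

Our broad gate could likewise compare a mixture with one of its ingredients. If stationary cells supply a fraction f of the digest's RNA, an unchanged dendritic-specific gene seems to rise about 1/(1−f)-fold, while macrophage genes seem to switch off.

So I need to identify the migrating subset and sort that same subset from both halves. I cannot assume that human markers transfer to pigs, particularly as labs report mixed results even in humans. I will stain fresh digest, emigrants and a digest of the spent explant to see which populations leave. Then I will culture each sorted subset for 24 hours to check that my distinguishing marker is stable. The stationary subset gets its own library, as a reference for spotting contamination.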